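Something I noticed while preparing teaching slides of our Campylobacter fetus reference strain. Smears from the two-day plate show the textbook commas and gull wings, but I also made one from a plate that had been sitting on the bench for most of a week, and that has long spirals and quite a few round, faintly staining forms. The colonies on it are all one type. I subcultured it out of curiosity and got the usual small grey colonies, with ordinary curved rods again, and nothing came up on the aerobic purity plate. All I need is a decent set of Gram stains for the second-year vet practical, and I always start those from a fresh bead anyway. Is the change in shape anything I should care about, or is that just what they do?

That's just what they do. As Campylobacter cultures age, especially in air, the cells form long spirals and then round, faintly staining coccoid forms. One colony type, a return to curved rods on subculture and a clear aerobic plate give you no reason to suspect contamination, and your beads are unaffected.

For the practical, I'd do the following:

1. Plate a fresh bead on blood agar and incubate microaerobically at 37 °C for about 48 hours. If recovery is thin, subculture once.
2. Make thin smears in saline soon after taking the plate out, since gull wings are easiest to see when the cells are well separated.
3. Air dry and fix in methanol for a minute, which preserves shape better than heat.
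4. Counterstain with dilute carbol fuchsin (about 1 in 10) for one to two minutes, because safranin leaves campylobacters very pale. If safranin is all you have, give it three to five minutes.
5. Check one slide under oil before staining the rest. Fixed spares keep well in a dry, closed box.

Keep that old-plate smear, too. Set beside a fresh one, it shows students nicely why an ageing culture can mislead them in a diagnostic lab.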